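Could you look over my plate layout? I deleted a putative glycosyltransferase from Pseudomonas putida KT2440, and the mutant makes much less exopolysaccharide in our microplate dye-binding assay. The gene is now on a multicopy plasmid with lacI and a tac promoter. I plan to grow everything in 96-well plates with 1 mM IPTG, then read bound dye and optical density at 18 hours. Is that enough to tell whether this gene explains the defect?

Inducing fully and reading one endpoint is customary, but it can make a correct clone look useless. Too much transferase can lower polysaccharide and delay growth, while tac leakage alone may be sufficient. The evidence is slim and comes from another system, so let your plate settle it.

Assign rows to four strains: parent and mutant, each with the clone or empty plasmid. Assign columns to zero, two intermediate doses and 1 mM IPTG, with replicates. Inoculate from IPTG-free starters, log growth, and assay at matching growth phases instead of at 18 hours.

Divide bound dye by density. For each dose, compute 100 × (C − M)/(W − M), where C is your complemented mutant and M and W are the empty-plasmid mutant and parent.

Read the zero-IPTG wells first, because reproducible recovery there answers your question. Next, see whether inducing the clone impairs the parent relative to its empty-plasmid control. If so, failure at that dose tells you nothing. If the parent is fine and recovery is incomplete, go higher. Before abandoning the gene, try a native-promoter, single-copy insertion.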